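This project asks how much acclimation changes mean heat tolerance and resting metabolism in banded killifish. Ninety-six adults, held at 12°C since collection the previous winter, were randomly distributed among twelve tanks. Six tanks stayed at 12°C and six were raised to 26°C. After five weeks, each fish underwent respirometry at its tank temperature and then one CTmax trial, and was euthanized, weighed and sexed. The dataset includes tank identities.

The first consideration is whether thermal history could distort the comparison. That becomes a concern when killifish are acclimated and tested warm and later measured cold. Their CTmax can remain elevated, and their metabolism depressed, for at least a month, and reversing the order for half the animals does not cancel the effect. Warm holding before an experiment may matter too. Here, each fish received one treatment, and the cold group came from long-term cold holding. An ordinary comparison between groups is therefore appropriate, with no order term or extended cold period.

1. We will check records for entry errors and equipment failures, subtract background respiration, and plot both traits by tank.
2. We will fit `CTmax ~ temperature + log(mass) + sex + (1 | tank)` and use the same predictors for the natural log of metabolic rate. Each fish supplies one value per trait, so no fish random effect is needed.
3. Because temperature was applied to tanks, inference will reflect six replicates per treatment, using Satterthwaite degrees of freedom.
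4. We will inspect residuals at each temperature and allow separate variances if their spreads differ.
5. We will report the adjusted CTmax difference, 26°C minus 12°C, with its 95% confidence interval. For metabolism, dividing the warm coefficient and its limits by ln(2) gives log2(warm/cold), on which a value of one means a doubling.
6. As a check, we will compare the two sets of tank means with Welch's t-test.

The estimates will describe average responses after five weeks. The metabolic contrast includes the immediate effect of measurement temperature as well as acclimation. We will make no claims about which individuals are most plastic, since that would require measuring each animal under both conditions.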